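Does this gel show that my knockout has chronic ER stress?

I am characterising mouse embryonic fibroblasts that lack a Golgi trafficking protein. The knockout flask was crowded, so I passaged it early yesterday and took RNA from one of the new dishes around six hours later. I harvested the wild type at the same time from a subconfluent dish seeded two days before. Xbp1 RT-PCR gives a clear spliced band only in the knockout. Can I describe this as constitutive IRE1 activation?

Not yet, because genotype and time since plating changed together. Healthy adherent cells can splice Xbp1 simply because they were passaged. In the MC3T3-E1 line, this is pronounced about six hours after seeding and fades to baseline by 24 hours. Your knockout was collected in that window, while your wild type had rested.

Seed both genotypes together on identical plastic, wait at least 24 hours, and harvest them together before confluence. Quantify the spliced band as a fraction of both bands combined. Include a dish of each left undisturbed for about 48 hours, and wait longer if the one-day samples read higher than their counterparts.

Harvesting both at six hours would not settle the question, since you would still lack a resting measurement. Nor would switching to EDTA, because the response is tied to attachment and spreading.

Not every line does this, so check yours by sampling untreated wild-type cells 3, 6, 9 and 24 hours after plating, in three independent runs. If the knockout stays elevated once both lines have recovered, your interpretation has support.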